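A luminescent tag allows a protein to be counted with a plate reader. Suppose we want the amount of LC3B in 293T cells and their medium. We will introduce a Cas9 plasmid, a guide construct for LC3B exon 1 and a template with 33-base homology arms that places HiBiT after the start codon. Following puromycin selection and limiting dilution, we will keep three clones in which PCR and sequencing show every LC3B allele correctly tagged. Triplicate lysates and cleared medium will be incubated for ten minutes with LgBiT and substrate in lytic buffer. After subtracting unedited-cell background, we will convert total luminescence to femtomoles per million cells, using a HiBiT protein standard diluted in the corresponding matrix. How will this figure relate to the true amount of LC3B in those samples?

Our light comes from any accessible HiBiT that complements LgBiT, so let's ask what would glow if tagged LC3B were absent. Unedited cells cover reagent background, but neither they nor sequencing of LC3B would reveal HiBiT inserted elsewhere. To matter, that insertion must land in an expressed gene, in the right orientation and frame, and yield a protein at an appreciable fraction of LC3B's abundance. With a short, promoterless donor, that is unlikely, particularly in three independent clones. An outlying clone could be checked with a HiBiT blot.

Could we instead be missing LC3B? Every allele is tagged, and the N-terminal tag survives C-terminal processing and lipidation. Lytic buffer opens autophagosomes and released vesicles, while excess LgBiT binds tightly enough for ten minutes to be reasonable. Serum, phenol red and lysate can alter light output, but our matched standards experience the same effects.

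Within the standard curve's linear range, we should therefore get a good approximation of the true LC3B amount in these lysates and cleared media, with no large bias expected in either direction. The figure counts LC3B-I and LC3B-II together.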